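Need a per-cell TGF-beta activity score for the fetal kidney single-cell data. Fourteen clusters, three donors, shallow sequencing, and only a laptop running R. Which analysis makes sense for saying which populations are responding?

I'd use the PROGENy TGF-beta signature through decoupleR, scoring cells for display but drawing conclusions from donor-level summaries. It weights downstream response genes, which say more about activity than ligand or receptor expression, and it runs on a laptop.

Take the top 500 genes per pathway to compensate for dropout, and use run_ulm on log-normalised, unintegrated expression, a few thousand cells at a time if memory is tight. Then sum raw counts by cluster and donor, drop combinations with fewer than about 20 cells, and normalise with edgeR. Centre each gene's log expression within donor and score these pseudobulks too. Call a population a likely responder if it ranks high in all three donors, and show the three points, since tests treating cells as replicates exaggerate significance.

The main trap is that stroma can score highly just because it expresses matrix genes. Repeat without collagens, FN1, ACTA2 and TAGLN, and check that direct targets such as SMAD7, SKIL and PMEPA1 agree. Also check that scores don't simply track UMI counts or dissociation genes such as FOS and JUN.

If matrix genes dominate, UCell with a short list of direct targets is a good alternative, though noisier per cell. Neither method reliably separates TGF-beta from activin, so describe the result as a TGF-beta-like response, and confirm key populations with phospho-SMAD2 staining if you can get sections.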